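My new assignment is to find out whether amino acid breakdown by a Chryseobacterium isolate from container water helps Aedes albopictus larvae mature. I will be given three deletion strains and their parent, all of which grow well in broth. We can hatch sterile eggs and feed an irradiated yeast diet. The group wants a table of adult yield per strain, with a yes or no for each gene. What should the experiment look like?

The biggest choice is how many bacteria to add. My instinct is to add plenty so that every strain gets established, but that can erase a real difference. In Aedes aegypti on fish food, E. coli β-oxidation knockouts look normal at about 10⁸ CFU/mL, while a small inoculum leaves roughly a third to half of the larvae short of adulthood. Whether this carries over to my bacterium, host, genes or diet is open, so I have to compare doses myself.

First, I will establish a low dose using the parent. I can begin at a nominal 10³ CFU/mL and plate the suspension to learn what I really delivered. If the parent does not reliably carry larvae through, I will raise the dose until it does.

Second, I will run all four strains at that dose and at about 10⁸ CFU/mL, with uninoculated larvae alongside. Every mutant gets both. Following up only those that look poor at high density would skip the very ones I might be misreading.

Third, I will house larvae individually on equal rations and inspect them daily, recording adults, deaths, stalled larvae and timing. Fourteen days is workable for Aedes aegypti, and the parent run will show whether it suits ours.

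Fourth, I will plate water over the course of rearing, and larvae from extra wells, including fourth instars. Otherwise I cannot tell a strain that fails to colonize from one that is present but gives poor support.

If a mutant falls behind only at the low dose with normal counts, I will keep working at that dose and complement the gene. If its counts are down too, I will try an intermediate dose and resolve growth or colonization before claiming anything metabolic. If the doses agree, I have no sign of masking for that strain.

The table will have a column for each dose, and no gene gets a "no" until both are filled.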